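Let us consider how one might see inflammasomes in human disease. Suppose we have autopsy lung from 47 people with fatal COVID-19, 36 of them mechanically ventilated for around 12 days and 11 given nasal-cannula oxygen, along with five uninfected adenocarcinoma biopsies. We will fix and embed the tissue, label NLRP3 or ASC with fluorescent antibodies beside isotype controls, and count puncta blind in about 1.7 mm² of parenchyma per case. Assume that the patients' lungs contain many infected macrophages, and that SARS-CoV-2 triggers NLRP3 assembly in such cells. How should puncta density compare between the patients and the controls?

In a resting cell, NLRP3 and ASC are spread diffusely. On activation, NLRP3 oligomerises and recruits ASC, which condenses into a speck roughly a micrometre across, usually one per cell. Fixation preserves these structures, so by counting bright puncta we obtain a snapshot of assembled inflammasomes. The isotype controls show us how much signal comes from nonspecific binding and autofluorescence, and blind counting keeps our expectations out of the score.

If the patients' lungs contain many infected macrophages, and infection triggers assembly, we should find many cells bearing puncta. An area of 1.7 mm² contains, roughly, thousands of cells, enough to reveal a substantial increase. The uninfected biopsies may show some puncta, since tissue from people with cancer need not be free of inflammation, but they lack this widespread viral stimulus.

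We might wonder whether ventilation is responsible, since high oxygen exposure could promote potassium efflux through P2X7 and activate NLRP3. For that to mislead us about the direction of the result, the excess would have to depend on ventilation, with infection contributing little. Yet we have assumed many infected cells that assemble inflammasomes, and any puncta caused by ventilation would add to theirs. We also have 11 patients who were never ventilated and whose nasal cannulas would generally have delivered less oxygen to the alveoli. We can display them separately, and we should see the increase in them too. Ventilation might alter the size of the difference in the other 36, but it would not remove it.

Taking each person as one observation, we should expect wide variation among cases, but a clearly higher density of both NLRP3 and ASC puncta in the COVID-19 lungs than in the controls, in ventilated and non-ventilated patients alike.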